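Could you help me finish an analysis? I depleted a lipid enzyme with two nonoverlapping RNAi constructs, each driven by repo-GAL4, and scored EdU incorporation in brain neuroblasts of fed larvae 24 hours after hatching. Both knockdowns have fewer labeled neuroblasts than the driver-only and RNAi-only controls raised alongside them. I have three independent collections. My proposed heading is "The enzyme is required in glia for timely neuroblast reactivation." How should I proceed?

Your design supports that heading, so go ahead with the usual analysis.

Driver expression needs mapping when a conclusion names a glial subtype. For instance, moody-GAL4 is called subperineurial, yet it also reaches many neuropil glia in brains of this age, leaving the responsible population uncertain. You used the standard pan-glial driver and claim a requirement in glia generally. That statement holds whichever subtype needs the enzyme, so counting labeled cells by subtype would not change it.

1. Calculate EdU-positive neuroblasts divided by all neuroblasts for each brain, scoring blind to genotype if possible.
2. Combine hemispheres from the same larva, since they are not independent observations.
3. Compare each knockdown with both of its parental controls, accounting for collection in the analysis.
4. Plot the individual brains and report the differences with confidence intervals.

Agreement between nonoverlapping constructs makes an RNAi off-target effect unlikely, and the parental controls address effects of the insertions themselves. If the differences hold across collections, keep the heading as written.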